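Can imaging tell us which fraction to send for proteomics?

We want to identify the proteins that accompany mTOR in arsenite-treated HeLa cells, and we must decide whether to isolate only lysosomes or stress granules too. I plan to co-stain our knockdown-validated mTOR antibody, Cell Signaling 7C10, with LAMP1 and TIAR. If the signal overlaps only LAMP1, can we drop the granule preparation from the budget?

Best answer: Co-staining one trusted antibody with several markers is the standard move, but it can miss an entire pool. In arsenite-treated HeLa cells, 7C10 stains late endosomes and lysosomes, usually clustered beside the nucleus, whereas another mTOR antibody stains stress granules outside those clusters. You could end up cancelling a preparation because of which antibody you happened to own. Your knockdown validation tests the signal that 7C10 gives and cannot expose anything it misses.

Do this before you set the budget.

1. Pick an antibody for each pool. Keep 7C10 with LAMP1 for lysosomes, and pair TIAR with an antibody reported to stain granule mTOR. Santa Cruz sc-1549-R is a likely candidate. Don't just borrow any second mTOR antibody.

2. Prepare all the coverslips together. Serum-starve overnight, give 500 µM sodium arsenite for one hour, fix in 4% paraformaldehyde and permeabilize with 0.2% Triton X-100. Both patterns show under these conditions.

3. Compare the antibodies on sister coverslips, each co-stained for both LAMP1 and TIAR. Put only one mTOR antibody on each, because both are rabbit and ordinary secondaries cannot distinguish them. If just one stains a compartment, your conclusion about that compartment depends on the antibody.

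4. Write each location into the proposal alongside the antibody that showed it.

5. If the spending will rest on the granule signal, an mTOR knockdown stained with that antibody is a sensible control. The mTOR partner Raptor also enters granules, which favors a real pool, but cross-reaction with another granule protein has not been ruled out. Look for loss of the signal in cells that still have TIAR granules.

Keep the granule preparation in the budget while you run this comparison, and go ahead with it if you find granule staining that depends on mTOR.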